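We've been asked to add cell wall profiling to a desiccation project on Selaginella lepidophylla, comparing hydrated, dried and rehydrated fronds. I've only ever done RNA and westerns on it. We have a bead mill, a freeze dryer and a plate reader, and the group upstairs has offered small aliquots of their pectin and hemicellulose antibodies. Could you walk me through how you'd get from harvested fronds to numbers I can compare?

I'd make alcohol-insoluble residue, extract it with CDTA then NaOH, and run ELISAs. Spikemoss pectin tends to come out mainly in NaOH, so probing for it only in CDTA could miss most of the signal.

Use five plants per state, record relative water content, then snap-freeze, freeze-dry and mill the fronds. Wash repeatedly with 70% ethanol to remove the abundant trehalose, then with 1:1 chloroform:methanol and acetone. Dry and weigh.

Shake 10 mg of residue in 1 ml of 50 mM CDTA, pH 7.5, for two hours, spin and keep the supernatant. Repeat on the pellet with 4 M NaOH containing 0.1% sodium borohydride, and neutralise with acetic acid in the hood, as it fizzes.

Coat high-binding plates overnight with 100 µl of extract diluted in PBS. Block with 3% milk in PBS, then give an hour each of primary (typically 1:10 for hybridoma supernatants) and HRP secondary, washing after each. LM and JIM antibodies generally need anti-rat, and CCRC antibodies anti-mouse. Develop with TMB, stop with acid and read at 450 nm.

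To save antibody, first titrate a pool of each fraction from 1:10 to 1:1,000 to find the linear range and where each epitope extracts in your species. If stocks are tight, prioritise NaOH for both panels. Include JIM5, which can still detect homogalacturonan after alkali, alongside LM19 for the unesterified form. Then run duplicates with all three states on each plate, subtract no-primary blanks and compare by ANOVA, with plants as replicates.

Compare only within each antibody, and inspect both fractions where possible, since drying can change extractability as well as abundance. Alkali strips methyl esters, so judge esterification from CDTA extracts alone, though they may represent little of the pectin.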